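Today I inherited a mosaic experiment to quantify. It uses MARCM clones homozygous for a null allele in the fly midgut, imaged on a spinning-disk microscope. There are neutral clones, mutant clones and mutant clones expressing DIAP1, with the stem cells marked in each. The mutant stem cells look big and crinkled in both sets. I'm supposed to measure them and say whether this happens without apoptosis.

I'm missing neutral clones expressing DIAP1. Switching to mosaics doesn't remove DIAP1's ability to enlarge stem cells, and extra area tends to bring extra crinkling. I'll request those clones at matching ages, and accept an apoptosis-independent size effect only if the DIAP1-expressing mutant cells outgrow them. Equal sizes would settle nothing. Then I'll check whether form factor (4π × area/perimeter²) declines with area here. If so, I'll compare similarly sized cells, summarized per gut, setting mutant plus DIAP1 against DIAP1 alone for persistence and against the plain mutant for rescue.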